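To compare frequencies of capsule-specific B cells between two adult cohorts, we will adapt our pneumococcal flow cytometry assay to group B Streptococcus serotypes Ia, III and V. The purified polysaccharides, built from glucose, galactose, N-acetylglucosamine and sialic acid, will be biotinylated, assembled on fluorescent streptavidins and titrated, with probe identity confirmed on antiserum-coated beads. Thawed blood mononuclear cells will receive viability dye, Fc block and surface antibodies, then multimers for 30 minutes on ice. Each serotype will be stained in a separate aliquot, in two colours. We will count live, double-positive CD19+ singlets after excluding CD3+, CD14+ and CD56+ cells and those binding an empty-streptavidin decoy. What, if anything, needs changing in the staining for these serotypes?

The assay counts B cells that retain a polysaccharide multimer, whichever receptor holds it. Two-colour staining rejects fluorochrome binders, the empty decoy rejects streptavidin binders, and Fc block limits Fc-mediated staining. Antiserum-coated beads show that recognizable antigen survives biotinylation. None of these establishes that a cell binds through its B cell receptor.

That gap matters more with these capsules, because all three carry terminal sialic acid, which the usual pneumococcal serotypes lack. Multimerized sialoglycans are potential ligands for Siglecs. A cell binding this way would take up both colours, ignore empty streptavidin and be counted as specific.

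The obvious candidate is CD22, but it strongly prefers α2,6 linkages and these capsules are α2,3-linked, so it is an unlikely culprit. The exclusion channel removes Siglec-rich monocytes and most NK cells. However, B cells can also express Siglec-10 and other family members that accept α2,3 linkages. Masking by the cell's own glycans should limit binding, but it varies with cell state, and a highly multivalent probe may overcome it. Ice does not prevent such binding, and titration need not separate it from low-affinity antibody binding.

The size of this background is unmeasured, but true capsule-specific cells are rare enough that one stray B cell in a thousand could rival or exceed them. Cohort differences in B cell subsets could then appear as differences in specific frequency. Staining each serotype separately also hides the natural warning sign, which is the same cell binding all three.

Competition with unlabelled capsule would not settle this, since it could block both kinds of binding. Desialylating the probes would alter genuine epitopes, particularly for type III. A sialylated decoy is more discriminating, although it may remove some antibodies' cells that recognize only the shared terminal sugars.

I would therefore add to every aliquot a biotinylated α2,3-sialyllactosamine polymer, multimerized at comparable valency in its own colour, and exclude cells that bind it. Before running the cohorts, confirm on the antiserum-coated beads that this decoy neither binds appreciably nor reduces capsule staining.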